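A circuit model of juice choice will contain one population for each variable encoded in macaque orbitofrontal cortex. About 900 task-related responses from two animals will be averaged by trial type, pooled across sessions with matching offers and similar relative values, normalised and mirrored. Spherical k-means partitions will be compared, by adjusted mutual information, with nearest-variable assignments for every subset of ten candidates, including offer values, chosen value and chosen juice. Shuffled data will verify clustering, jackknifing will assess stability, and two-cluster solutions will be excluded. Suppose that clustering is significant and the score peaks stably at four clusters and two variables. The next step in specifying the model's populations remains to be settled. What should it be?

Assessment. The model will turn a count of variables into a count of populations, so the count must reflect the neurons rather than the resolving power of the analysis. Four clusters for two variables is internally consistent, because mirroring gives every response an opposite and each variable then occupies two poles. It does not imply four encoded quantities. Pooling could smear the clusters, but matched offers and similar relative values keep trial types broadly comparable, making it a secondary concern.

The shuffle and jackknife address other doubts. The first shows that the responses have structure, and the second that no small part of the sample produces the peak. Neither detects a systematic tendency to merge neighbouring groups, which would be both significant and reproducible.

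Such merging is plausible with these candidates. Across trial types, the offer value of a juice correlates with choosing that juice, and chosen value rises with the offers. After normalisation, these variables lie fairly close together on the sphere, with noisy responses spread between them. K-means may divide the resulting broad groups more cleanly than it separates their constituents, while each additional variable introduces boundaries where the two assignments can disagree. Adjusted mutual information corrects for chance agreement but not for this loss of resolution. A cortex encoding four correlated variables could thus peak at two. That the peak falls at the smallest mirrored solution allowed, once two clusters are excluded, strengthens the suspicion.

The next step should be a recovery simulation before any populations are fixed. Synthetic sets of 900 responses should be generated from the winning pair and from richer alternatives, including both offer values, chosen value and chosen juice, using the actual trial types, measured noise and unequal group sizes, then passed through the identical pipeline. Two populations are justified only if the richer sets are reliably distinguished from the pair. Undercounting is a substantial risk, though unproven, and if those sets also peak at two, this score cannot determine the architecture.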